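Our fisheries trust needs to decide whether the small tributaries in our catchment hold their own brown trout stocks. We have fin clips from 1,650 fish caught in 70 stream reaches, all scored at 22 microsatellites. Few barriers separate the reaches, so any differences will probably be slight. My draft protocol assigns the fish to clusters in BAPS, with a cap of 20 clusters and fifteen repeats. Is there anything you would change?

I would add a reach-level analysis and try much higher caps. BAPS uses the cap when making its first division of the fish. With so many trout, a tributary stock can be lumped with the main river from the outset and remain there through all fifteen repeats.

Run group clustering on the reaches about ten times, capped at 30. Its best log marginal likelihood is your yardstick, since a search on single fish could produce that very arrangement. Use identical fish, loci and model throughout.

Now run single fish with replicates, lifting the cap to 100, 300, 500 and beyond. Finish once the score is at least as good as the yardstick and has flattened out. If it flattens below, the search is still stuck. No particular cap is well established, so trust this comparison. Also seed a run with the reach solution if your version can.

Retain the best partition and compare assignments across approaches before estimating admixture. Screen small clusters for siblings, which can resemble a stock, and give the trust both scores and the caps tried.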